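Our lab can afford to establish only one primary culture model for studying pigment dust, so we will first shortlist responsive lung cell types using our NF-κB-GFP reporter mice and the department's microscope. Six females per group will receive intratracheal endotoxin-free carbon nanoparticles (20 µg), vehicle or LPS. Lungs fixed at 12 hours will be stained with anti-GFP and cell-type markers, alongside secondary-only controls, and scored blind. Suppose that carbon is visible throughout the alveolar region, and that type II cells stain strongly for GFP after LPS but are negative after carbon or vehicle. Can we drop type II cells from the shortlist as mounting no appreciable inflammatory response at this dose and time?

Your controls would make this a credible negative for the reporter. Strong staining after LPS shows that type II cells can express the transgene and that you can detect it, while carbon throughout the alveoli argues against failed delivery. Carbon can absorb fluorescence, but at this dose that should matter mainly in heavily laden macrophages and is unlikely to hide signal across the epithelium. Ordinary GFP also persists long enough that a strong early pulse should remain visible at 12 hours, although a destabilised version would be less forgiving.

The harder step is from no GFP to no inflammatory response. The reporter works well for LPS because TLR4 signalling and the cytokines it releases drive NF-κB strongly. Endotoxin-free carbon need not act that way. Particles can signal through oxidative stress, MAP kinases and AP-1, and chemokine output can also rise through mRNA stabilisation. These routes may need only basal or modest NF-κB activity, below what turns your reporter visibly positive. Your LPS control says nothing about sensitivity to such a response.

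That gap matters for type II cells, which are an important source of neutrophil attractants such as CXCL1 and CXCL5. They could be recruiting neutrophils while looking just as you describe. Since you can establish only one culture model, you would have little chance of discovering the mistake later.

I wouldn't drop them on this result, because you run a real risk of discarding a major responding cell type. Keep them on the shortlist and use spare sections from the same lungs for Cxcl1 and Cxcl5 in situ hybridisation with a type II marker. If those transcripts rise after LPS but stay at vehicle levels after carbon, you would have reasonable grounds to set the cells aside for this dose and time.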